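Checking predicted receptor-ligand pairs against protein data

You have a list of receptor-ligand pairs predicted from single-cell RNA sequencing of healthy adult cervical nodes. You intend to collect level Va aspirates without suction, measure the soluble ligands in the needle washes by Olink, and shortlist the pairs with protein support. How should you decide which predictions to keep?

Check which tube you are assaying before you reject any pair. A first-pass wash may look cleanest, but in these nodes it gives weaker signal and poorer agreement across donors than the opening wash of a second pass. A good candidate could therefore appear unsupported.

Enter the same node twice under ultrasound, using a new 23G needle each time. Wash each needle four times with 1 mL of ice-cold PBS into separate tubes. Spin at 400 g for 5 minutes and store the supernatants individually at −80°C, combining only the cells. Put an identical needle, completely filled with that donor's finger-prick blood, through the same steps.

If the second pass is red, note it and keep the tube. Carried-over blood alone does not explain the second-pass signal, and the control lets you judge each ligand individually. A ligand that fails to exceed blood cannot be credited to the node. One that exceeds it supports the prediction, without proving secretion or receptor binding.

Shortlist the pairs whose ligands exceed matched blood in wash one of pass two.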